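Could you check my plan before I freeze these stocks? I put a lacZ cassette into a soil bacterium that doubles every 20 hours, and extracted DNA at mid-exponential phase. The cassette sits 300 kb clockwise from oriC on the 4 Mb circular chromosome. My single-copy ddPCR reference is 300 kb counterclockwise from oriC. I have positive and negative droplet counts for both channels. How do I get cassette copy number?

Use the ordinary ratio with the reference you have. Growing bacteria, even slow ones, give skewed ratios when one locus lies nearer the origin and is therefore copied earlier. Your two loci are each 300 kb from oriC, so the two forks reach them at about the same time and any enrichment cancels.

For each channel, calculate λ = −ln(negative droplets/total droplets), and divide the cassette value by the reference value. A result near 1 supports one copy, and a result near 2 suggests two. Confirm the structure by PCR across the locus as usual.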